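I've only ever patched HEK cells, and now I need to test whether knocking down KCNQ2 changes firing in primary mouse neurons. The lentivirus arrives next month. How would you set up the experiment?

I'd compare knockdown and scrambled virus on sister hippocampal coverslips, transducing at days 3 to 5 and recording blind at days 14 to 16. Aim for 15 to 20 cells per group across at least three preps, confirming knockdown by qPCR or western.

Spend this month learning current clamp on untransduced neurons. Use 3 to 5 MΩ pipettes, potassium gluconate internal with ATP and GTP, synaptic blockers and bridge balance. From −65 mV, apply one-second steps in 20 pA increments, measuring rheobase, spike count and adaptation. Expect more firing and less adaptation after knockdown.

Practice with 10 µM XE991, which should mimic knockdown and later have less effect in knockdown cells. M-current runs down, so record promptly or use perforated patch. When the virus arrives, titrate it first.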